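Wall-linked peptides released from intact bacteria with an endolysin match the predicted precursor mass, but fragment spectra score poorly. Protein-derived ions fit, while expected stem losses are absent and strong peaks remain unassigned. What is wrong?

Most likely the wall structure in your search has the right composition but the wrong connectivity. Precursor mass can't distinguish isomers, and the matching protein ions only support the protein portion. Check where the stem begins: a presumed amidase may actually cut after L-Ala, or the cells' own hydrolases may trim it off, and Glu-mDAP-Ala has exactly the formula of Ala-Glu-mDAP (mDAP is meso-diaminopimelate). Also check whether you've assigned residues to the stem that belong in the bridge or a neighbouring cross-linked stem. Either changes the expected losses.

Next is the scoring. Most engines treat the wall piece as an unbreakable added mass, so its fragments go unassigned even when the structure is right. Less likely, the precursor match is accidental, so check the monoisotopic peak, particularly because amidation changes mass by only 0.984 Da.

To separate these, annotate your best spectrum by hand. Work down from the precursor and up from the intact protein peptide, looking for residue-sized gaps, and compare alternative arrangements, allowing cleavage in both branches. Glu-mDAP-Ala can lose Glu (129.043 Da) while retaining Ala, or lose its C-terminal Ala (89.048 Da). Ala-Glu-mDAP should instead lose 71.037 and 200.080 Da. Require several concordant ions that the protein's own residues can't explain. If your original structure explains the strong peaks, it was the scoring. If another does, revise the model. Also check m/z 204.087, since retained GlcNAc would mean the assumed composition is wrong, and sugar losses can overwhelm stem fragmentation.

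If it stays ambiguous, reacquire with stepped collision energies or MS3, then release a parallel sample with an enzyme of known, different specificity and check for the predicted mass shift.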